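When you dissociate ribosomes with EDTA and blot the fractions, a ribosomal protein does not always follow its subunit. In human (HeLa) cell lysate treated with 30 mM EDTA, RPS10 (eS10) is undetectable in the 40S peak and appears with smaller complexes, near the top of a sucrose gradient or late from a size exclusion column. Using it as your 40S marker would therefore point you to the wrong fractions. RPLP0 (uL10) splits, at least on a column, between the 60S subunit and a pool lacking 28S rRNA.

Native peak positions are no exact guide either. EDTA-dissociated subunits sediment more slowly than native ones and elute slightly earlier from a column.

EDTA chelates magnesium, which ribosomes need to hold together. Losing magnesium may be enough to release these proteins, or it may only weaken their binding, with heparin, detergent or dilution completing the loss.

Check your markers as follows.

1. Fractionate matched untreated and treated lysate. Adding 30 mM EDTA to lysate containing 10 mM magnesium chloride works for dissociation. For the treated column run, also replace the running buffer's magnesium with 30 mM EDTA. Confirm that the polysome and 80S peaks disappear.
2. Keep every fraction, including the top of the gradient or the late column fractions. If you blot only the ribosomal peaks, a displaced protein will seem to vanish.
3. Extract both RNA and protein. Locate the subunits separately in each condition by absorbance and by 18S and 28S rRNA.
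4. Blot the whole separation alongside input, and compare each marker with its rRNA. Check that the rRNA is intact and the protein full length, so that you do not mistake degradation for release.

Take the same care with candidate ribosome-binding proteins. Moving to the light fractions after EDTA does not rule out subunit binding, because a true ribosomal protein does this too.

In untreated, magnesium-containing lysate at ordinary salt concentrations, RPS10 runs with ribosomes and remains a suitable marker. Its loss after EDTA is known qualitatively, in HeLa lysate containing CHAPS and heparin. Whether it extends to other cells or species, other buffers or EDTA doses, or other 40S proteins is not established, so run the check whenever you use protein markers after EDTA dissociation.

After EDTA, locate subunits by their rRNA. Do not rely on RPS10, and accept a protein marker only once it follows its rRNA under your conditions.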